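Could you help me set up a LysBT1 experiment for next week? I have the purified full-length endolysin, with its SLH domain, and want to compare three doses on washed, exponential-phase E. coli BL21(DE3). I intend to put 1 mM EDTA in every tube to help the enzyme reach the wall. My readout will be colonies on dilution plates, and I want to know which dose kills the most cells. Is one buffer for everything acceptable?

Yes. Putting EDTA in every tube causes trouble when you are using fluorescence to map which strains the SLH domain binds. At 10 mM, it eliminates labeling of BL21(DE3), making a binder look negative. You are measuring killing by viable counts, however, and 1 mM EDTA helps LysBT1 kill E. coli regardless of what happens to surface labeling.

Resuspend the cells at a single density in your EDTA buffer, and plate a starting sample. Divide the suspension among the three doses and a control with no enzyme. Keep the EDTA in that control, so that any harm from the buffer is not credited to LysBT1. Incubate all tubes for the same time at the same temperature, then dilute serially and plate.

For each dose, calculate the log reduction as log10 of the control CFU/mL minus log10 of the enzyme-treated CFU/mL. Repeat with independent cultures to see whether the differences between doses hold up.

Go ahead with 1 mM EDTA throughout, and choose your dose from the colony counts.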